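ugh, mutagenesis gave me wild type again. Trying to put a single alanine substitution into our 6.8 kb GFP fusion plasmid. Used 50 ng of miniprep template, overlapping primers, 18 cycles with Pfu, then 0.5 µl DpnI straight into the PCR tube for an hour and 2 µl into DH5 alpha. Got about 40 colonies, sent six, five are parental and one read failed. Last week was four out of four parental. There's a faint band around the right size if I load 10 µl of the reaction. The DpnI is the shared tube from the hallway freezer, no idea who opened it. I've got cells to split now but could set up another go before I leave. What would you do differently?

I'd use fresh DpnI and less template. Parental plasmid is surviving, and your weak PCR gives it little competition.

1. Rescue today's reaction if any is left. Add 1 µl of trusted DpnI, mix well, move it to a clean tube so no droplets escape digestion, and leave it at 37 °C for 1 to 2 hours while you split cells. Transform 2 to 5 µl.

2. Run a new 50 µl PCR overnight with 10 ng of template, 18 cycles and 14 minutes of extension at 68 °C, since Pfu needs about 2 minutes per kb. Include a tube without polymerase.

3. Tomorrow, digest both with 1 µl of DpnI for 2 hours and transform equal amounts. The control should give almost no colonies. If the plates look similar, don't pay for sequencing. If the real reaction clearly wins, send three or four.

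If you only have the hallway tube, test it on 200 ng of template for 30 minutes and check for fragments on a gel. The template must come from a dam-positive strain such as DH5 alpha.

If both plates are empty and your cells transform well, try 3% DMSO and an annealing gradient. After that, I'd switch to back-to-back primers with Q5 and kinase, ligase and DpnI treatment, which gives exponential amplification.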